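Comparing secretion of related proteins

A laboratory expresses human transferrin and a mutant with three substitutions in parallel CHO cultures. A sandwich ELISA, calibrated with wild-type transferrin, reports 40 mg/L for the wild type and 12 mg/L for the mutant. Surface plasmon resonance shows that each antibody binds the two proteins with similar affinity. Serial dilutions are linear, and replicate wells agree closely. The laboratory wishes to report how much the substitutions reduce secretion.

The mutant has been measured against a different protein's standard. This assumes equal detection after capture, which neither affinity measurement examined. Related proteins can differ about fourfold in sandwich response, perhaps because capture reshapes a distant epitope. Evidence for that mechanism is limited, and the size and direction of any bias must be measured for each pair. Linearity, precision and parallel curves offer no protection, since a constant factor preserves all three.

1. Purify both proteins from the same CHO process and determine their concentrations by A280.
2. Run both dilution series on one plate in sample matrix, fit four-parameter logistic curves and check parallelism.
3. Calculate the mutant's response factor, r = apparent concentration on the wild-type curve / known concentration.
4. Read each protein against itself. Divide earlier readings by r only if r is constant across dilutions, and retain a shared standard only if r is within tolerance of one.
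5. Confirm recovery of known additions at about five levels over several days.

An r of 0.3 would erase this entire difference. Report reduced secretion only if it survives calibration.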